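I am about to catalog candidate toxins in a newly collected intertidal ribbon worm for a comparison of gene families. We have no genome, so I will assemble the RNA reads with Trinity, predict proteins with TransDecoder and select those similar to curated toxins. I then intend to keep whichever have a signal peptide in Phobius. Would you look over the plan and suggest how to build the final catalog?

Your plan needs one addition before the last filter. Among ribbon worm proteins selected for similarity to toxins, Phobius calls an N-terminal transmembrane helix in some that you would expect to carry a signal peptide. If you keep only the positives from one run, these candidates disappear, and nothing in the final table tells you that they were there. I would proceed this way.

1. Assemble, predict and select by similarity as you propose. Run Phobius on all the candidates, saving the positions of every predicted feature.
2. Put those with a signal peptide into the catalog.
3. From the remainder, set aside every protein with a helix near its N-terminus. Take most care here, since these are the sequences that your current plan would throw away. Proteins with no helix, or only distant ones, can be filtered out as usual.
4. For each protein set aside, identify the methionine closest to the early helix. Delete all the residues before it, so that this methionine becomes the start.
5. Run Phobius again on the trimmed set, and retain the sequences that now have a signal peptide.
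6. Save the original sequence, both start positions and both calls for every protein you edit.

This gives you a practical way to reconsider those candidates, although I would not promise that the longer catalog is more accurate than the single-pass one. The record of edits will let you see which gene families depend on changed starts when you come to compare them.

For this worm, combine the first-pass positives with the candidates that gain a signal peptide, describe them as putative secreted toxin candidates, and take that combined catalog into your comparison.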